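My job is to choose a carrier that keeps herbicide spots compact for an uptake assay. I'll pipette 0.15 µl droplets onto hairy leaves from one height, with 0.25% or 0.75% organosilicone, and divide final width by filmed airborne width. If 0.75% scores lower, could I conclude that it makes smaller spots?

Both halves of that fraction could depend on the carrier, and a shifting divisor can pass for a real effect. Yeast repair scores are similarly inflated when a mutant yields few colonies with the control DNA, probably because of that DNA's chromosome-end repeats.

My divisor can swell, because pipetted droplets carry bubbles more often with more surfactant. A lower score could therefore accompany a larger spot, and I'd choose the wrong carrier.

I could conclude nothing until I compared wetted areas at equal liquid volume. I'll measure those directly, or recover each footprint by multiplying its score by that droplet's own filmed width. For normalising, I'll use only the diameter calculated from the volume, 0.660 mm.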